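Supplying something that a system already has can make it look unimportant. Today's reading gave me an example. An engineered enzyme is added to tobacco lysate to load azido-phenylalanine onto transfer RNA, but the amino acid gets into protein without it, probably through plant enzymes. Equal signals with and without the addition could mean either a dead enzyme or a hidden one.

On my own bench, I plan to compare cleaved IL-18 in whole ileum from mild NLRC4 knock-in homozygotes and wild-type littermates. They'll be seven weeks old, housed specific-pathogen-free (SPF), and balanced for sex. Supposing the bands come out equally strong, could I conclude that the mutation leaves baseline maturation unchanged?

I too would be looking for an increment on top of an existing supply, where it is easily lost. My mutation matches the added enzyme, my wild types the reaction without it, and commensal induction of IL-18 the plant's own route. Equal bands could well reflect masking, and I'd be writing off a real phenotype.

So the result would be inconclusive. In a lysate I could lower the substrate and retry, but here I need to remove the microbes. I'll request germ-free littermates of both genotypes to run beside the SPF pairs, since wild-type IL-18 then drops almost to nothing and a mutant's can stay up. After confirming that drop, I'll compare the 18 kDa bands, one mouse per lane, and test whether housing changes the genotype difference.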